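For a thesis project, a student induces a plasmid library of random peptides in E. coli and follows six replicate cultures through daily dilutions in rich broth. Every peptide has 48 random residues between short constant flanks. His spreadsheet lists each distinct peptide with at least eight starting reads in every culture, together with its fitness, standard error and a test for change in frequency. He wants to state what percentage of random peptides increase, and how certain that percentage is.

Question 1. Why might dividing the rising rows by all rows mislead him?

Answer. The rows may not be independent draws. Mutation during propagation or nonrandom construction can create families whose members differ by just one or two residues. Such variants can exceed eight reads and recur in all six cultures. A single family can occupy something like a fifth of a dataset, although there is little basis for calling any share typical, and he must measure his own. A large winning family inflates the percentage, while a large losing one deflates it. Both make the interval too narrow.

Question 2. How can he identify the independent units?

Answer. He computes the Hamming distance, or number of mismatched residues, for every pair, counting flank mutations too. If lengths differ, he uses edit distance. He then plots the distances. Unrelated peptides differ at about L(1 − Σp²) positions, where L is the random length and p runs over the residue frequencies. That is roughly 45 here, so pairs only a few residues apart are relatives.

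He applies single-linkage clustering, which joins any peptides connected by a chain of close pairs, at a series of cutoffs. He chooses one where membership is stable. Failing that, he inspects alignments and shows how the answer depends on the cutoff. Finally, he tabulates family sizes and the apparent hits within the largest families.

Question 3. What should he calculate, and what may he claim?

Answer. From each family he takes the member with the highest w = 1/SE². Taking the fittest would reward noise. He divides the number of significantly rising representatives by the number of families, builds a binomial interval from those counts, and reports both sequence and family totals. If every family has one member, this equals the simple row count.

The percentage describes detectable families, because earlier growth and the read threshold probably excluded many harmful peptides, and clustering cannot restore them. An increase shows only that a lineage outpaced the population mean, which a harmless peptide can do.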